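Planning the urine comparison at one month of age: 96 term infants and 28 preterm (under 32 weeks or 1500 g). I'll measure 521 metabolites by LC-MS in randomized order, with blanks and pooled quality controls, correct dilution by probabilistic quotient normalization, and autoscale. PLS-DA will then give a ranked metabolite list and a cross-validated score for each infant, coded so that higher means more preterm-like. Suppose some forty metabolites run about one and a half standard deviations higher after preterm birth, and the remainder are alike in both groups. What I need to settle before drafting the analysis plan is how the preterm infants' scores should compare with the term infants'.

The score depends on how the summed signal from forty metabolites compares with the noise from fitting 521. With 96 and 28 infants, each estimated group difference has a standard error of about 0.21 standard deviations, a seventh of the true shift. Squared and summed, the real differences contribute roughly 90 and chance differences roughly 24, so the first component should point mainly along the true contrast. Independent metabolites would give a held-out separation of roughly eight standard deviations. Even a correlation of 0.5 among all forty would leave about two.

Quotient normalization could absorb some signal, because it assumes that most metabolites are unchanged. Here 92% are, and the raised minority moves the median quotient by only about a tenth of the spread among quotients. Unchanged metabolites may look slightly lower in preterm urine, but that is small beside the real shift.

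Unequal group sizes could also mislead. With term coded 0 and preterm 1, predictions shrink toward the overall mean of 0.23, so a cutoff of 0.5 could miss some preterm infants. This affects classification without reversing the ordering.

The preterm infants should therefore score clearly higher than the term infants, with little to modest overlap depending on how correlated the forty metabolites are, and those metabolites should dominate the ranked list. The plan can state that direction, with scaling, component selection and any cutoff fitted within the training folds.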